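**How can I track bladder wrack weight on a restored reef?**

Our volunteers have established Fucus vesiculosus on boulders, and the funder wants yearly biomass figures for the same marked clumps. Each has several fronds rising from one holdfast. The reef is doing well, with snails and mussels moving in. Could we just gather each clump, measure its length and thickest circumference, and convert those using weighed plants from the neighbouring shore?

**Best answer:** That may work until mussels settle among the fronds. They add bulk that your equation will count as seaweed, and loosening their threads can rip your marked clumps. Weighing clean plants will warn you of neither problem.

Try the approach used for knotted wrack. Measure length and the circumference around all stipes 2–3 cm above the holdfast, keeping the tape's height and tightness consistent. Leave the tangle above it alone. Do the same on about 200 comparable unmarked clumps, then collect, clean and weigh them. Regress ln(weight) on ln(length × basal circumference), back-transform with a bias correction and sum over your monitored area. You will probably lose precision per clump, but gain a measurement you can take in any year.

The evidence is unquantified field experience with Ascophyllum, so do not borrow its coefficients or assume success with Fucus. Check that volunteers get matching readings and that basal girth improves on length alone. Measuring a few fouled, unmarked clumps before and after cleaning will also show how much bulk mussels add.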